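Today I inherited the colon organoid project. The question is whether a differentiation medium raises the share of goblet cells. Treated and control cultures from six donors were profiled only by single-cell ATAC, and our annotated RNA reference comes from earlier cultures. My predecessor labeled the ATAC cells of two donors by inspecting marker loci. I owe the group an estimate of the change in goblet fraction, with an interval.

I will be counting predicted labels, so their accuracy comes first. If progenitors are called goblet cells, a change in progenitors could pass for the effect we want.

My instinct is to put a classifier on the latent layer and teach it the RNA labels during integration. But that rewards only the placement of RNA cells, and I am counting ATAC cells. This addition usually gives no improvement, and for GLUE I should predict a loss even on types both datasets contain. Perhaps it emphasizes expression differences that chromatin lacks, though that mechanism is unproven. I know scDML can benefit, but that gives me no reason to alter GLUE.

Here is my order of work.

1. I will retain counts and fit ordinary, unsupervised GLUE with peaks and peak–gene links. We have no good paired dataset to use as a bridge.
2. With the embedding frozen, I will fit a 30-neighbor classifier on RNA cells and apply it to ATAC cells.
3. I will check recall for every shared type against my predecessor's calls and take the mean, so abundant colonocytes cannot hide failures on goblet cells.
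4. If I try supervision, I will add λ × RNA cross-entropy to the original loss and reuse the same seeds and classifier. One labeled donor will select λ, and the other will judge it against λ = 0. Zero stays unless the improvement is larger than the scatter across runs. A single test donor is thin evidence, and I will say so.
5. If goblet recall is poor, I will correlate goblet expression with ATAC gene activity across 2,000 variable genes to see how well the assays agree.
6. I will calculate the goblet fraction in each culture, subtract control from treated within each donor, and report the mean difference with a 95% t interval across the six donors. That interval omits systematic labeling error, so I will show the confusion matrix beside it.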